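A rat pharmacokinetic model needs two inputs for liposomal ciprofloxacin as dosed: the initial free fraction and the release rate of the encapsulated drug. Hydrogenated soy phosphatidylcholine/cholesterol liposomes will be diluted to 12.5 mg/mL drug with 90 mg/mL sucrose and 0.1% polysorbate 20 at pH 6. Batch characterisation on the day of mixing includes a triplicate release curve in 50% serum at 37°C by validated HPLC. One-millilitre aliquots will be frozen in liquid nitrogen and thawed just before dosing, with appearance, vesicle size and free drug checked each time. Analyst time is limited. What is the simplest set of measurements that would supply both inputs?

Both inputs must describe the material that enters the rat, which has been frozen and thawed. The economical option would be to take free fraction from the check at thawing and release rate from the curve obtained on the day of mixing. That works only if freezing leaves release behaviour unchanged.

Vesicle rupture or fusion is the familiar hazard, but sucrose limits it, and the size and free drug checks would reveal it. Polysorbate 20 can enter the bilayer and cause some leakage, yet any drug lost before dosing is likewise captured by the free drug measurement. Neither effect requires further work.

The physical state of the drug still inside is a different matter. Gradient-loaded ciprofloxacin is typically held at a very high internal concentration. Ice formation can concentrate it further and nucleate crystals, while external sucrose and a little surfactant help the vesicles survive around them. Such nanocrystals can persist after thawing, and they must dissolve before the drug can cross the membrane. Release could then be appreciably slower, with a different curve shape, even though appearance, average size and free fraction look acceptable. Surfactant-related membrane changes could push the rate the other way, so no correction to the fresh curve can be assumed. Microscopy might show crystals, but would not supply the rate the model needs.

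The simplest sufficient set is therefore one triplicate release curve in 50% serum at 37°C, run on aliquots frozen and thawed exactly as for dosing, together with the free drug measurement already planned at each thaw, expressed against total drug. The rate should be fitted to the encapsulated portion after subtracting the initially free drug. Moving the existing release assay to thawed material adds essentially no analyst time, and the fresh curve can be dropped unless batch acceptance requires it. Crystallisation is a real risk in this formulation, though not assured, and there is high confidence in this plan because it holds either way.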